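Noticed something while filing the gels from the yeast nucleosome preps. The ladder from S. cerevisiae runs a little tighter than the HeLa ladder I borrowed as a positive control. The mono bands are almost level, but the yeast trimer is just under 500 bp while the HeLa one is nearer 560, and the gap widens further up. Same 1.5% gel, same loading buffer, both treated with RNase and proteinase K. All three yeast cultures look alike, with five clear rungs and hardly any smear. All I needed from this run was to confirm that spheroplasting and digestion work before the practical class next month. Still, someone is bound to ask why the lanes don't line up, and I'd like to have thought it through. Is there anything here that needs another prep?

No, nothing here needs another prep. Budding yeast packs its nucleosomes closer together than human cells do, with a repeat length of about 165 bp against roughly 185 to 190 bp in HeLa. Three repeats come to about 495 and 560 bp, just what you saw.

The mono bands are almost level because both species wrap about 147 bp around the histone core, and MNase trims away most of the exposed linker. Each higher rung includes another linker, which is around 20 bp longer in HeLa, so the gap grows up the gel. Five clear rungs with little smear in all three cultures show that spheroplasting and digestion are working.

For the class, record the culture density, spheroplasting conditions and MNase dose and time, and reserve the same enzyme lots. Keep some of this DNA at minus 20°C as a backup for any group whose digest fails.

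I'd keep the HeLa lane too, as it makes a good exercise. Students can size each rung against a 100 bp marker and plot size against rung number. The slope gives the repeat length, largely unaffected by end trimming, and subtracting 147 gives the linker.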